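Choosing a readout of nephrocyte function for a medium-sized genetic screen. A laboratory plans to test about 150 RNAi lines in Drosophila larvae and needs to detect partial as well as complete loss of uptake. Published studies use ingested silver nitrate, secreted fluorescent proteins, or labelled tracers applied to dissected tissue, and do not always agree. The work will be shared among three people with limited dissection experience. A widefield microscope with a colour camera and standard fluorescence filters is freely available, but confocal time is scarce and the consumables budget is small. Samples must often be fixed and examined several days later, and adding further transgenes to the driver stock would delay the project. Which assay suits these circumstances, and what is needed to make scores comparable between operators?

I would screen with ingested silver nitrate and confirm hits with a fluorescent tracer. Silver is cheap, needs no transgenes and survives fixation, and uptake happens before dissection, so inexperience matters less. It measures cumulative storage, however, and can miss mild defects.

Feed staged larvae yeast paste made with 0.005% silver nitrate in water, since saline precipitates silver. Pilot feeding times to find one that leaves controls below saturation, and check that a known partial knockdown is detectable. Fix garland cells, still attached to the proventriculus, in 4% formaldehyde for 20 minutes and store them in the dark.

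The deposits can be faint yellow, and UV turns them permanently brown, so find each cluster in brightfield and give it the same timed exposure through the DAPI filter before photographing. Try 10 seconds with a mercury lamp, checking that a control has stopped darkening by then. Lock objective, UV intensity, illumination, exposure and white balance, and measure optical density per cell with one shared Fiji macro. Treat this as a relative score, since darkness may not be proportional to silver content. Average about ten larvae per line, treating each larva as a replicate. Every batch needs control RNAi, a positive control such as Cubilin knockdown, and a no-silver blank. Normalise to that batch's control, randomise coded lines among operators, and have all three process a common test set first.

Retest hits and borderline lines with independent RNAi and a five-minute ex vivo pulse of fixable 10 kDa dextran or labelled albumin, which excludes feeding differences. Make that the primary assay if silver misses your partial control. Secreted reporters are better when already in the driver stock.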